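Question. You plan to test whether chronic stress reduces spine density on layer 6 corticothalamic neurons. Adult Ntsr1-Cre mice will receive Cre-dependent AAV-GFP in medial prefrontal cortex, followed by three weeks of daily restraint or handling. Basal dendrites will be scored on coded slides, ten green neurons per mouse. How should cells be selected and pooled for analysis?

Model answer. Scorer bias is the obvious concern, but coding the slides deals with it.

The weaker point is that membership of the study population rests entirely on a genetic label characterized elsewhere in the brain. Such a label reports where a transgene is active, and that need not be the same cell class in every region.

Here, green is taken to mean corticothalamic because Ntsr1-Cre behaves that way in motor cortex. If it marks another class prefrontally, pooling green cells would credit that class's stress response to layer 6, and more mice would only make the mistake more precise.

This can happen, although results differ between labs and rest on few animals. GN220 can label relatively few layer 5a neurons that densely innervate nucleus accumbens, and none in layer 6. A line listed as GN209 labels mainly layer 6 corticothalamic neurons, with scattered layer 5 cells. Whether founder line explains this is untested.

Before starting restraint, confirm the line and inject pilot mice. Counterstain with calbindin, Ctip2 and FoxP2, immunostain GFP, and image both accumbens and mediodorsal thalamus. If layer 6 cells and thalamic axons predominate, proceed, scoring only neurons within the FoxP2 band and averaging them to one value per mouse.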